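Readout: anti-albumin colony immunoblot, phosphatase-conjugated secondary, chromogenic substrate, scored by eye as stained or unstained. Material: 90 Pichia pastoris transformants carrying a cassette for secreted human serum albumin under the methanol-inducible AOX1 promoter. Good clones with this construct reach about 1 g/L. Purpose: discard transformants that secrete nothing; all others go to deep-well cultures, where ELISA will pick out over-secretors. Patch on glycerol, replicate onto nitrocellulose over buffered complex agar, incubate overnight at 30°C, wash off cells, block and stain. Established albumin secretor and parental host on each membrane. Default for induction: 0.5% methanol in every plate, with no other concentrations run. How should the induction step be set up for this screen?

I need induction to make any useful secretor stain visibly while a nonsecretor stays blank. I don't need staining to track yield, because the ELISA does the ranking. The costly error would be discarding a good clone.

Could 0.5% methanol be too little? Assuming a 25 mL plate, that is about 100 mg, a substantial supply for thin replicas over one night. Some will evaporate or be consumed, but AOX1 is induced well below that concentration, and albumin already bound to the membrane stays there. It is also well below toxic levels. Any slow methanol utilizers would grow less, but they still induce the promoter and start with transferred cells.

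Glycerol carryover looks like my weakest point, since glycerol represses AOX1. However, replication moves only a film of cells, and the trace of glycerol with them will be consumed or diluted into the agar. The established secretor goes through the same transfer on every membrane, so failed induction would show before I discarded anything.

Could one night give too little albumin? I can't convert 1 g/L in culture directly into a plate yield, but it equals 1 µg per microliter, and a phosphatase blot detects nanograms in a spot. Even one microliter at a hundredth of that concentration supplies 10 ng, captured directly beneath the cells. I would expect a clone that falls below detection to be far from an over-secretor. Strong clones may well saturate the stain, but they still score as stained.

Lysis could make a nonsecretor look positive, which only costs me one well and an ELISA measurement. General background from host phosphatase, the medium or antibody cross-reaction would show on the parental patch.

A methanol series might change how dark the spots are, but I see no reason it would change which useful clones go forward. I'll use 0.5% methanol in every induction plate, incubate overnight at 30°C as planned, and send every stained transformant to deep-well culture.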